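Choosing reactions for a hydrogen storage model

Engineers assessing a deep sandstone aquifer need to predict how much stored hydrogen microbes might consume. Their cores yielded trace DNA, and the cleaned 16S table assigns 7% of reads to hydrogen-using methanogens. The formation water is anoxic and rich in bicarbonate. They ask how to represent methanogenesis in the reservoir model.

First establish whether the methanogens came from the aquifer. Their DNA can occur in extraction blanks, and cleaning a table with published contaminant lists misses it because those lists mainly cover bacteria. Favorable chemistry does not settle its origin.

Sequence drilling, field, extraction, and no-template controls with the same archaea-detecting primers, then compare exact variants before filtering. Treat variants that recur in cores but are absent from controls as probable residents. If controls are unavailable, label their origin unresolved and run the model both with and without methanogenesis.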